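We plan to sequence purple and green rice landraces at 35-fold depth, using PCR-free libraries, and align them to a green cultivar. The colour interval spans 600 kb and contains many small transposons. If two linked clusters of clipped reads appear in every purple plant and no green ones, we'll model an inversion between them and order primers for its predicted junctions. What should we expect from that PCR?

Stacks of identically clipped reads make people think of amplification duplicates, but your libraries are PCR-free.

I'd be more concerned that you are taking the place where a read aligns as the place it came from. An aligner can only offer addresses that exist in its reference. Given DNA from an unrepresented segment, it may match a small repeated piece to another copy and clip off the rest. The edge is crisp because the similarity always stops at one base, and the association is perfect because only carriers supply those reads.

Your purple plants may have a segment that the green cultivar lacks, and the transposons offer plenty of wrong addresses. If so, expect the inversion primers to give no product, or misleading repeat-derived bands, because at least one supposed junction lies in intact DNA. A real inversion should amplify. The artefact is established in cattle, but its frequency is unknown, so I can't give you odds for rice.

Treat the clusters as candidate sites, since neither sharpness nor association makes them breakpoints. Search the aligned and clipped portions against the genome, looking for a shared repeat or tails that match nothing. Then amplify across each site separately in homozygous purple and green plants, with primers in clean flanks and generous extension times, and sequence the products with long reads. A site matching the reference in purple plants is probably intact. Insert whatever new allele you recover into the reference and remap everyone. Both clusters should disappear, and a survivor suggests an assembly error or another variant.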